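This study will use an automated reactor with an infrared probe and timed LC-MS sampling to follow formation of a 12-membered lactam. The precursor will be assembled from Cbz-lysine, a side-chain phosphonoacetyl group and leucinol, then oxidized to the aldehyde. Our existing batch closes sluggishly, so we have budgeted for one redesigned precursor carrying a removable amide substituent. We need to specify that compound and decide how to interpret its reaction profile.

Aldehyde decay reflects access to the carbonyl as well as chain folding. A 2,4-dimethoxybenzyl group on the central amide might aid folding, yet can prevent closure, probably by crowding the adjacent aldehyde. We will therefore put it on the lysine ε-nitrogen, by reductive amination before phosphonoacetylation.

We will count aldehyde loss as cyclization only when the monomeric lactam appears by LC-MS. Persistent aldehyde will prompt a review of nearby bulk before any reactor adjustments. Direct evidence on placement is thin, so our unsubstituted batch will serve as a control.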